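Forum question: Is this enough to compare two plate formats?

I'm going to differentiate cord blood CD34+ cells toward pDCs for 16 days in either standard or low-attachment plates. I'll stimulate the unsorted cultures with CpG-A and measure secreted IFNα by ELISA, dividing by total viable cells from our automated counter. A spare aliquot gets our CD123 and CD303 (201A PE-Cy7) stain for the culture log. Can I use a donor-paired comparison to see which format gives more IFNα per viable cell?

Best answer: Yes, a paired comparison suits this design.

The thing to ask about such cultures is whether the result passes through a CD303 gate. Without thorough blocking, their CD123-intermediate cells stain for CD303 largely nonspecifically and inflate the pDC count. If you were sorting on that marker or calculating IFNα per pDC, you would need to compare blocking combinations first.

Your denominator, though, is every viable cell, counted on a separate instrument, and your numerator comes from the supernatant of unsorted cells. The stained aliquot contributes to neither, so its background cannot change which format wins.

Split each donor between the formats, then stimulate equal numbers of viable cells in equal volumes with the same CpG-A dose and timing. Include unstimulated wells and dilute the supernatants into the range of the standard curve. Average the technical replicates so that each donor contributes one value per format. Go ahead with the paired analysis, and report the result as IFNα per total viable cell.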